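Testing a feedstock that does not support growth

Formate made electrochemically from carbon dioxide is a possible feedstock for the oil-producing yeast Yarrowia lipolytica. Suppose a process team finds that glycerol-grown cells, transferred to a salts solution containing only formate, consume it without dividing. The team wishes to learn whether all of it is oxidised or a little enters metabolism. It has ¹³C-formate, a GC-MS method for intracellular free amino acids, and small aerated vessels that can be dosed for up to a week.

The most consequential choice is when to stop. A week of dosing seems to promise the strongest signal, but free amino acids are continually replaced. Formate is a poor fuel, and once assimilation stalls, carbon from unlabelled biomass can lower their enrichment even with tracer present.

Plan the principal harvest for about 24 hours, while consumption continues. At every dose, 5 to 12 hours apart, calculate q = (C₀ − C)/(Δt × X). Here C₀ is the formate concentration after the previous dose, C its present concentration, Δt the interval and X the cell density. Harvest early if q collapses.

Quench samples in 60% methanol at roughly −27 °C, filter without delay and extract with hot 75% ethanol. Labelling is the decrease in the corrected M+0 fraction relative to vessels given unlabelled formate. It counts only if controls are within 5% of theory and the decrease exceeds both their error and replicate variation.

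The one-day guideline has a narrow basis in Komagataella phaffii, and starvation remains its probable explanation. Additional samples at 2 and 72 hours will show whether Yarrowia behaves similarly.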